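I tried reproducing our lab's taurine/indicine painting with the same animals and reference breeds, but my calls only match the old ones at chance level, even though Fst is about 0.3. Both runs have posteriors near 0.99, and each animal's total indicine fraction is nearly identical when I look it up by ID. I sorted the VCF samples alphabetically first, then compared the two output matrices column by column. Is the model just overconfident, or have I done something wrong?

You're almost certainly comparing different animals. Sorting changed the column order, which explains why totals agree by ID while confident calls match only by chance.

1. Recover each run's sample order from its output header, or use bcftools query -l on its input VCF.
2. Reorder the new matrix by ID, keeping each animal's two haplotype columns together, and match rows by chromosome and position.
3. Compare indicine dosage (0, 1 or 2 copies) at each site, because the two haplotypes can swap between phasing runs.

Try one clearly admixed animal first. You should see close agreement, with differences mostly at tract edges. If it is still poor, check that both runs used the same genome assembly. Nothing here suggests overconfidence, and you shouldn't need to repaint.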